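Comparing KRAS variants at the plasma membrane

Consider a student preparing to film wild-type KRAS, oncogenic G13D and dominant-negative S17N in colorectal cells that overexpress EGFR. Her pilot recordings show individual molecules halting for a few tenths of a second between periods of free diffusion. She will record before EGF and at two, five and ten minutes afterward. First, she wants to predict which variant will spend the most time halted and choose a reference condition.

The prediction should begin with each variant's binding partners. Activated KRAS binds effectors such as BRAF, while S17N remains attached to its activator, SOS1. Either partner can halt it, but after EGF, SOS1 may be trapped about twice as much. The likely order is thus S17N, G13D, then wild-type. Ranking by activity would wrongly put S17N last.

For a rough estimate, use

Trapped fraction ≈ Σ pᵢfᵢ.

Here pᵢ is the proportion of time in a free or bound state, and fᵢ is the trapped fraction of that state. Estimate the bound-state values by tracking SOS1 and BRAF under identical stimulation.

Serum-starved wild-type is a suitable reference. Image below one molecule/µm², divide trapped time by tracked time, and compare matching time points, since the wild-type response can fade within five minutes. Halt durations are too similar to identify the partner.

This ordering rests on limited evidence, and laboratories disagree. Verify it in each system with GTP pull-downs and two-color imaging, and deplete SOS1 before attributing the halts to it.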